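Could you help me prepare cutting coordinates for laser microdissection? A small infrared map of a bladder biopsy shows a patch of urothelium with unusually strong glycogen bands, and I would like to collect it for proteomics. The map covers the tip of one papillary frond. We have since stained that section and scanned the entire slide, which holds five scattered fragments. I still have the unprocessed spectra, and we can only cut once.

Secure the map's location before drawing any cutting path. Scattered fragments offer many partly empty windows, and ordinary mutual information (MI) may prefer one, because urothelium predictably covering glass counts as agreement. Merely making glass another class leaves that reward intact.

1. Give background label 0 on both sides. Use low integrated absorbance in your unprocessed spectra, and near-white scan pixels after removing the glass color in optical density space.
2. Equalize pixel sizes and cluster the tissue by k-means, starting with eight infrared and ten color groups.
3. For every placement, calculate MI over all labels, the shared background fraction b, and the fraction m where tissue faces background.
4. Take the highest restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25. Keep one logarithm base and omit the last term if b = 0. This makes tissue on glass costly.
5. Inspect the frond's internal structures in an overlay, confirm that m is small, and rerun with other α values and cluster counts.

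If the map jumps between fragments, do not cut. Once it passes these checks, project the patch onto the scan and export its outline.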